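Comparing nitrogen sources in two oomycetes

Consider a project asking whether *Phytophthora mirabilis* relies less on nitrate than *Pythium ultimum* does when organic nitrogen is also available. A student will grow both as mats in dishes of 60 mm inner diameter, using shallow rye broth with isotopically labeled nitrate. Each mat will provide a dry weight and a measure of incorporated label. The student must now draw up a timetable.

It is tempting to wait for large mats and take their continued growth as proof of good feeding. However, both species keep growing after free amino acids are nearly exhausted, at about 80% coverage. *Ph. mirabilis* incorporates much more nitrate at that stage, whereas *Py. ultimum* changes little, so waiting distorts the comparison.

Give each dish 8.8 ml from one broth batch and a single plug. Pilot the timing, then harvest at about 27 mm diameter, or 20% coverage, when roughly half the amino acids remain. Treat every dish's broth with sulfosalicylic acid to remove protein, and read it on an amino acid analyzer. Expect about 1.5 mM, against 3 mM in uninoculated broth.

Is this certain to give a fair comparison? No. It is practical, but its superiority to staging by clock or ruler is undemonstrated, and the concentration at which *Phytophthora* metabolism shifts remains open. The assay reveals depletion without telling you whether hyphae are starving. Adopt 40–70% remaining as an initial window, exclude cultures below it, and report the concentrations for both species.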